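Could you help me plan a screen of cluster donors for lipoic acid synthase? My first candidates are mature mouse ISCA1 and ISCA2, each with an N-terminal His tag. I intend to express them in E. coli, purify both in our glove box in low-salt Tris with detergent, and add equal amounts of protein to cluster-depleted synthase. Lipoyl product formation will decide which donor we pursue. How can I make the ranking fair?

A fair ranking starts with two soluble, loaded donors, so move the ISCA1 purification to the open bench. This construct can precipitate anaerobically, whereas in air it retains almost one transferable [2Fe–2S] cluster per dimer. ISCA2 purifies with its cluster in the box and can stay there.

Labs disagree about ISCA1's loading and transfer, so test that choice on one pellet, taking half through each atmosphere with identical handling. Compare UV-visible spectra before yields, since air can change a cluster without removing it. Different spectra favor the anaerobic material, while matching spectra let you take the route giving more soluble, loaded protein. If only the air half survives, verify its cluster type independently, for instance by whole-cell Mössbauer spectroscopy.

The screen itself can still be anaerobic. Measure iron and sulfide, and dose the donors by cluster content. Include DTT, since the synthase needs [4Fe–4S] clusters. Air-purified ISCA1 loads apo-aconitase with reductant present, which gives you a positive control. Rank it as a poor synthase donor only if the same batch passes that control.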